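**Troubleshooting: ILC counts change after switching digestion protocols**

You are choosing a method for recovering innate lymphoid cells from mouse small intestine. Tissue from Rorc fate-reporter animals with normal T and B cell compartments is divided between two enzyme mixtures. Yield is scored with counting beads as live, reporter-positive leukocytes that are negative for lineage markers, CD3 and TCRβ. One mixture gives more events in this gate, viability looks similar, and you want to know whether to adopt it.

**Possible cause**

The extra events may be T cells. The reporter labels αβ T cells, which can reduce surface CD3 and TCRβ at the same time. Because they far outnumber ILCs, a small change in their recovery or staining can move your count substantially. In other mouse tissues, they can form around 40–80% of this gate. That estimate is based on little data and does not cover small intestine, so test your own preparations.

**Remedy**

1. Repeat both digestions and stain for CD3, TCRβ and CD5. T cells with little surface receptor still carry plenty of CD5. Keep it out of the dump channel if you can, so that you can see what is being excluded.
2. Gate on viable CD45-positive singlets, remove lineage-positive, CD3-positive and TCRβ-positive events, and select reporter-positive cells.
3. Open a CD5 plot of this population. Define the boundary with a fluorescence-minus-one control and the preparation's own T cells, checking that those T cells still stain clearly after each digestion.
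4. Count only the CD5-negative events. Equivalently, multiply the apparent yield by (1 − f), where f is the CD5-positive fraction measured for that animal and preparation.
5. Choose the enzyme mixture using these corrected yields, and file the CD5 plots with the comparison.

**Confirmation**

Sort the positive and negative fractions and measure Trac and Trdc by quantitative PCR. Include αβ T cells, γδ T cells and a non-T-cell control. Strong Trac expression in the positive fraction points to αβ T cells, although it is not proof of rearrangement. The negative fraction should look like the ILCs of RAG-deficient reporter mice.

**Limits**

Adding CD90 or CD127 will not solve the problem, as T cells share both. If you cannot restain, report the counts by marker definition and warn that they may include many T cells. Do not carry this exclusion over to human biopsies without validation, because some human ILCs express CD5.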